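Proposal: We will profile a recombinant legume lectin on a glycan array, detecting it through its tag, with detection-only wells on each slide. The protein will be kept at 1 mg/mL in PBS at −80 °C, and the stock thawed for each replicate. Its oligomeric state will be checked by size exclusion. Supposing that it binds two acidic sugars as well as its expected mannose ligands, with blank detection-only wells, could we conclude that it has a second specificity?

Review: Most readers will ask whether the detection reagent binds those sugars, but blank control wells would answer that.

My concern is that an unexpected activity would be discovered in repeatedly stressed material. Damage can make a protein bind new partners, probably because it aggregates or partly unfolds, and the result need not resemble uniform background. Your stock's trips through the freezer might therefore produce the two extra signals, and send you hunting for a binding site that the native lectin lacks.

For a lectin this is only a suspicion. IgG frozen in plain PBS, however, can give false, selective-looking array signals while size exclusion appears normal. Before claiming anything, divide a fresh preparation into an unfrozen portion, one cycled in PBS, and portions given 0.2 M trehalose or 1% BSA before freezing. Include both additives, because trehalose could compete for the sugar site. Compare them on the array. A real specificity should be present before freezing, whereas artifacts should grow with cycling. Use any such spots as your quality check, and store single-use aliquots in whichever stabilizer preserves the unfrozen profile.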